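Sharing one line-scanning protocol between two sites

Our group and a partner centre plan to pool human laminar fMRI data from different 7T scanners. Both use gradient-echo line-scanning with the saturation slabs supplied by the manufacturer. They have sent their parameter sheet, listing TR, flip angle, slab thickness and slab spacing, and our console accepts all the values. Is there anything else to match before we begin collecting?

You need to match the measured line width, which identical spacing does not guarantee. Thick slabs have broad transitions, and tissue well inside their displayed borders still contributes to the depth profile. One scanner may produce roughly 7–9 mm from a +4 mm gap, yet another may need the slabs to overlap. Why they differ is still uncertain, so calibrate each separately.

At both sites, run phase-encoded scans with the fMRI timing, plus a reference with saturation off. Begin at the planned positive gap or slightly wider, and close it progressively. Carry on into overlap only if enough signal persists at the centre. From about ten averaged cross-line profiles, obtain the full width at half maximum, the centre signal retained, and the share of signal outside both the measured and desired widths. Find each site's narrowest setting with acceptable temporal SNR, agree on a width both can achieve, and publish the measurements.

Plan on 6–9 mm, because further tightening eats heavily into the line's own signal. If your target demands about 4 mm, both sites will need custom pulses, with thin, sharp bands defining the line and thick bands suppressing the rest.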